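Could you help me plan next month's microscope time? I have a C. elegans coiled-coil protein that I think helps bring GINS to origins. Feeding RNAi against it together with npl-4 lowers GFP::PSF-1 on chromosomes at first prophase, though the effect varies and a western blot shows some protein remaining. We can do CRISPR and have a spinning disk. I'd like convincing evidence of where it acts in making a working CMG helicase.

Spend that time on the minutes after meiosis II. Even complete loss of prophase GINS would be ambiguous, because helicases that assemble but never activate can also be missing by then.

1. Strengthen the depletion. Tag your endogenous gene with GFP, feed GFP RNAi, and verify that fluorescence disappears. Move your reporters to mCherry so they escape silencing, using parallel strains for PSF-1 and histone.
2. Leave npl-4 alone. Prepare untreated worms, cdc-45 RNAi as the assembly control, and mcm-10 deletion as the activation control.
3. Record the pronucleus beside the polar body from meiotic exit through decondensation. Expect either defect to slow decondensation, which depends on DNA unwinding.
4. Measure PSF-1 on the still-condensed chromosomes against the nucleoplasm, using control-based thresholds. Absence supports your recruitment idea, provided licensing and nuclear PSF-1 are normal. Persistence suggests that your protein activates CMG.
5. If PSF-1 persists, confirm that CDC-45 accompanies it. Validate that reporter first, since mCherry may partly impair CDC-45.

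If the effect is slight, repeat in the mcm-10 deletion. Losing a partly redundant activator should lengthen the delay there while CMG still accumulates.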